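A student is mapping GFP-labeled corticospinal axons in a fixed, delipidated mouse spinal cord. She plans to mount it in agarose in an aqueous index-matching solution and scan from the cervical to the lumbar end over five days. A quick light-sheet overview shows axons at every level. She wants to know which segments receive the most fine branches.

Ordinarily she would choose a GFP-compatible medium and turn down the laser, but that leaves GFP fading at room temperature throughout the scan.

**1. How could this mislead her?**

The lumbar cord waits longest, so its faint branches may fall below detection. An effect of imaging order would then look like anatomy.

**2. What should she change?**

She should add 1 g of EDTP (Quadrol) per 99 g of matching solution and check the refractive index. The cord then soaks in darkness at 25 °C, with daily changes, until transparent. Using that same solution for the 2% agarose and the bath prevents washout. She can expect a signal nearly half again as bright and slower fading, although exposure must stay low.

**3. How can she tell whether it works?**

Support for protection over days is mainly qualitative, so she should first put adjacent sections through her schedule with EDTP, without it, and in a pH-matched control. Retention is final intensity divided by equilibrated starting intensity, both background-subtracted. After the real scan, she should revisit the first cervical tile.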